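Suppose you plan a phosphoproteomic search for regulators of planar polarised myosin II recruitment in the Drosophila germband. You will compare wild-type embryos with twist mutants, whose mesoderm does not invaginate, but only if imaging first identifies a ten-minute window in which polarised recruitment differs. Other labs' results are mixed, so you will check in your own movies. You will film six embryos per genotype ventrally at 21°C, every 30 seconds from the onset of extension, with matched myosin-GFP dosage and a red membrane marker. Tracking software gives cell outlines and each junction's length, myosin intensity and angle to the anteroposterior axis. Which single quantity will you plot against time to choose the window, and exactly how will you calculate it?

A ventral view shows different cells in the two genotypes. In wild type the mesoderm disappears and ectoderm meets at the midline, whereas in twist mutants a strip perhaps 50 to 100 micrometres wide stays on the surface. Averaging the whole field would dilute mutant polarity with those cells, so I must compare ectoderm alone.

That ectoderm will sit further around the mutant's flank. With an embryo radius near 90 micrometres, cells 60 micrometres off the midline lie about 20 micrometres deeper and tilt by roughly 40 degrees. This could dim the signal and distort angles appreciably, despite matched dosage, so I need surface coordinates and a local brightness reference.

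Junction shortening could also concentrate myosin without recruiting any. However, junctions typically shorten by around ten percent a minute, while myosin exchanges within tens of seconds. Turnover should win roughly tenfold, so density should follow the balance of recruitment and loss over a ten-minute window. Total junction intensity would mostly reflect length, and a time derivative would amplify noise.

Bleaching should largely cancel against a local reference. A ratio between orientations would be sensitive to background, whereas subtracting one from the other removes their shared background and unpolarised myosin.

Either comparison assumes that enriched junctions point the same way in both genotypes. Is that safe when only wild-type ectoderm is dragged ventrally by invagination? Such a pull should turn junctions towards the dorsoventral axis. A score tied to that axis falls roughly as the cosine of twice the misalignment, so 15 degrees costs about 13 percent and 30 degrees costs half, with recruitment unchanged. Those angles are only illustrations, but the risk is an apparent deficit in twist that has no biochemical cause.

I will plot unprojected polarity amplitude per cell. Using matched ectodermal rows and surface angles, I will normalise junction density to nearby cytoplasm and fit each cell with m + a·cos2θ + b·sin2θ. I will take √(a² + b²) for that cell, then average those magnitudes into one curve per embryo. The window must show a ten-minute genotype gap clearly larger than the variation among embryos.

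Since other labs' results are mixed, I will examine the fitted directions separately to learn whether alignment differs here. I will also shuffle intensities within cells, because noise in the dimmer flank could inflate amplitudes. I am confident this separates strength from direction, but much less sure that a window exists.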